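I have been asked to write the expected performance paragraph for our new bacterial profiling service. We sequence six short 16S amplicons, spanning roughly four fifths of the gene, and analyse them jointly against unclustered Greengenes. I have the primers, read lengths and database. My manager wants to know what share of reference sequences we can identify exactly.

My instinct is to write "most", but one relative differing only in the unsequenced fifth makes an entry indistinguishable, and this database is crowded with relatives. I should expect about 40%, compared with about 20% for V4. Extra regions greatly shrink the tied groups, yet most entries stay tied.

That estimate comes from a single panel, so I will count ours. I will amplify the whole database in silico, keep the bases we read without primers, group entries matching across all regions, and quote the fraction that amplify and stand alone.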